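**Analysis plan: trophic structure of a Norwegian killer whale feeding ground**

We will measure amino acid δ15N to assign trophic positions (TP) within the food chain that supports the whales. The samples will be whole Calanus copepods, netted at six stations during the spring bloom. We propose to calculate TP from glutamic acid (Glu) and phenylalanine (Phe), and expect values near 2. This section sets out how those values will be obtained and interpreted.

The standard equation can underestimate TP in marine mammals, and falls about two levels short in Norwegian killer whale skin. Such samples would warrant the proline equation, checked against known diets because results differ between laboratories. Our samples are copepods, for which the standard calibration is well established, and a TP near 2 is correct for animals grazing on algae. We will therefore calculate TP = 1 + (Glu − Phe − 3.4)/7.6, report station means with propagated uncertainty, and interpret values near 2 as mainly herbivorous feeding.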